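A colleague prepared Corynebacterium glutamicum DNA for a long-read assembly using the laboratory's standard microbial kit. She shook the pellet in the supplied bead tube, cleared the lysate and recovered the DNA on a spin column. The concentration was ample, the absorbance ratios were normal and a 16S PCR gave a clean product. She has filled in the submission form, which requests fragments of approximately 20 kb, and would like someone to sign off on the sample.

Bead beating is the standard way to open this organism, but it breaks the chromosome along with the envelope, and fragments may be only 2–8 kb. None of her checks would reveal that. She should run the sample on a low-percentage or pulsed-field gel and, if it is short, save it for PCR or short reads.

Leaving out the beads and soaking longer in detergent is likely to release little DNA. I recommend a mixed-detergent lysis with Zymolyase, which can deliver about 20 kb. People overlook this yeast reagent because the bacterium has no yeast glucan, yet the preparation includes protease too. For that reason, pure glucanase should not be treated as equivalent.

She should grow 25 ml overnight in LB to saturation and centrifuge it at 4,000 × g for 5 minutes. The pellet goes into 2 ml of buffer made with 2% (w/v) SDS, 2% (v/v) each of Triton X-100 and Tween-80, 5 mM DTT, 2 mM EDTA, 250 mM NaCl and 1 mg/ml RNase A, plus 0.3 mg of Zymolyase 100T, or 30 units. No other lytic enzyme is needed.

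The first incubation lasts 30 minutes at 50°C. It is designed to promote protease action and should not be cooled to match a yeast protocol. The second lasts 3 hours at 37°C, with a gentle mix from time to time. She should then perform a phenol:chloroform:isoamyl alcohol extraction and an isopropanol precipitation, inverting the tubes and pipetting through wide-bore tips.

Before signing, I would want a fluorometric concentration and a fresh gel. The lysate ought to have turned viscous. If it stayed watery and gave little DNA, lysis was poor, whereas a smear under 10 kb implies breakage or degradation.

Support for this procedure is limited, and neither the protease's role nor the need for each component is established. She should use the whole recipe alongside a tube lacking Zymolyase. Even good 20 kb input does not promise reads that long.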